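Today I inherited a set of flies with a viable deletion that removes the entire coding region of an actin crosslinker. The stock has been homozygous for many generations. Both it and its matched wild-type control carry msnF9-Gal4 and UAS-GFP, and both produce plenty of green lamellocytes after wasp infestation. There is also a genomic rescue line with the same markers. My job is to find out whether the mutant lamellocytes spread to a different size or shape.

My first question is whether the driver could hide a phenotype. That can happen with RNAi, because msnF9-Gal4 comes on only during differentiation and lamellocytes form in about two days. Protein made beforehand may still be there when I bleed. For a knockdown I would choose Tep4-Gal4, which is already on in prohemocytes and is also active in lamellocytes.

These animals, however, have no coding sequence for the protein, and neither did their mothers. There is no existing pool to decay. Gal4 only supplies a label, and a marker that appears during differentiation does that job well. I will use the stocks as they are.

1. I will raise mutant, wild-type and rescue larvae at 25°C at similar density and infest them in parallel.
2. I will bleed third instars only. Prepupal lamellocytes are bigger and more elongated, so a difference in developmental timing could masquerade as a shape phenotype.
3. The cells will get one hour on glass coated with 0.5 mg/ml concanavalin A, followed by fixation and staining with phalloidin and anti-Atilla.
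4. Working from coded images, I will outline Atilla-positive cells and record area and circularity, calculated as 4π × area / perimeter². Dorsal ruffles get their own count because outlines miss them.
5. I will repeat this over independent infestations and compare genotypes using the replicate means.

If the mutant differs and the genomic construct restores its shape, I can attribute the defect to this gene. If it looks normal, I can report no detectable requirement under these conditions, without worrying about incomplete knockdown.

The deletion affects every tissue, so a defect would not by itself show that the protein acts inside lamellocytes. Any claim about defense against the wasp would also need an encapsulation assay. I can start the egg collections tomorrow.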